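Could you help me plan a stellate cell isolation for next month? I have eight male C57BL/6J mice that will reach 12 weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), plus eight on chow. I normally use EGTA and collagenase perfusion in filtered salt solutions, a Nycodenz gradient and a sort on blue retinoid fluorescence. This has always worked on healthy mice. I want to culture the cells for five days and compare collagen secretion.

The most important change is to use antibiotics during the isolation. CDAHFD preparations can be contaminated every time, even with technique that keeps chow preparations clean. The bacteria probably reach the liver from the gut, so filtering solutions cannot exclude them.

1. Leave the EGTA perfusate as it is. Add penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) to the digestion, wash, gradient, staining and sorting buffers.
2. Perfuse 50 mL of collagenase I (375 U/mL) and dispase (2 U/mL) at 6 mL/min. This is about double the chow strength. Mince the liver and incubate it for 25 minutes at 37°C.
3. Spin at 600 g for 15 minutes and remove the floating fat. Wash in PBS before Nycodenz, since Gey's solution can lose cells.
4. Sort with a 100 µm nozzle at 25 psi, adding a green gate (488 nm excitation) set against chow cells. Roughly a third of the gradient cells will be enlarged, droplet-rich and green as well as blue. They appear to be stellate cells despite the fibrosis, and your blue gate may mix them with quiescent cells.
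5. View 561 nm side scatter on a linear scale and check trial gates under a microscope. Favor medium scatter and distinct droplets, because opaque, diffusely bright cells are probably damaged.
6. Finish that day and count by hand, as sorter events overstate the yield of these fragile cells.
7. Co-stain for desmin, CD45 and F4/80, because the green cells also have macrophage features.
8. Keep antibiotics in the medium, since the cells may not be sterile.

First pilot one CDAHFD mouse, one chow mouse and a buffer-only well, inspecting daily. Bacteria in the CDAHFD culture alone point to the tissue, which you can check by liver 16S qPCR. Give both groups identical antibiotics, because these working doses could affect your readout.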